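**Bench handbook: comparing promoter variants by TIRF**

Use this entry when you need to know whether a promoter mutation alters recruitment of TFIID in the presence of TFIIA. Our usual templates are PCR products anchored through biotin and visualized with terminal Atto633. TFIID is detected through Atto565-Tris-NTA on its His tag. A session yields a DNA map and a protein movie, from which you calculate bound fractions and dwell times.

A binding event appears in these data whenever the protein's label pauses at a mapped position. Promoter recognition produces that signal, but so can contact with Atto633, which is reported to attract this label. Such contacts inflate binding, mask specificity, and contaminate dwell times. Sampling bare surface misses them, and bleaching leaves dye products attached. **Cleave off the dye between mapping and protein addition.**

1. Design the Atto633 primer with an NdeI site about six bases from its 5′ end, and biotinylate its partner. The dye can then leave on a fragment of about ten nucleotides.
2. Prepare a matched control with mutated recognition elements, and test-digest every template. Each must cut once and retain the entire footprint plus flanks, or cleavage itself could alter binding.
3. Tether test and control DNA in one field, mapping after each loading. They will then experience identical conditions.
4. Image DNA and fiducial beads sparingly, since a bleached spot would pass for a cleaved one.
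5. Add enzyme with the lasers off and the stage still, to preserve both fluorescence and registration. Establish the amount and duration beforehand by following spot loss to a plateau against an enzyme-free control. Roughly 95% removal is a realistic goal.
6. Wash, reimage, correct drift, and omit remaining spots. Washing clears enzyme, fragments, and digestion buffer, while exclusion deals with uncut molecules.
7. Begin acquisition before injecting protein so that early arrivals are captured. Score at the saved coordinates, taking the radius from measured offsets. About 40 nm can suit precise registration.

Stain a spare chamber after digestion, because detached DNA would also cause spots to disappear.

Evidence for this interaction covers one dye pair on polystyrene-coated surfaces, and its magnitude, mechanism, and survival after bleaching are unestablished. Assess it on your slides by exposing cut and uncut controls to labeled protein and to label alone. Always include the inexpensive site, but leave out digestion when the controls agree.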